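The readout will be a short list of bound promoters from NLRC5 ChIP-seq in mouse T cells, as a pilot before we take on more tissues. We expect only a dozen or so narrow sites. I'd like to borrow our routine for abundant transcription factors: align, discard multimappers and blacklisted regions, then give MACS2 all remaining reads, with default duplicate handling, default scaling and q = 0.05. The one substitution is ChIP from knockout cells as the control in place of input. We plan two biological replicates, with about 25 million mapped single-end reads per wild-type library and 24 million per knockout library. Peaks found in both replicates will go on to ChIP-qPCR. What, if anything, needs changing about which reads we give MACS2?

With only a dozen sites, nearly every read is background, so let's see whether any step depends on having lots of peaks. Scaling comes to mind first. MACS2 scales the larger library down to the smaller, and 25 against 24 million costs about 4%. Matching totals is especially reasonable here, because both libraries are mostly background. Those totals are counted after duplicate removal, though, and a knockout pull-down can have low complexity, which could make the real imbalance larger.

Then there's keeping one read per position and strand. Could that flatten our few strong sites? With 200-base fragments, the pileup can still reach about 400, against an average background of two or three. We might compress the tallest peaks, but we wouldn't lose them, and you want a list. Keeping duplicates would mainly invite PCR stacks.

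Does q = 0.05 become too harsh with so few positives? It's more demanding, but even 25 or 30 fragments over that background would clear it comfortably. The knockout also suits the job, since it captures antibody cross-reactivity, and MACS2's genome-wide background floor protects against gaps in its coverage.

Multimappers deserve a thought, because NLRC5 regulates MHC class I genes, which have close paralogues. Still, a read only needs a distinguishing base or two, and each peak draws reads from a few hundred bases. Promoters that are virtually identical throughout could be missed, but restoring ambiguous reads wouldn't tell us which copy was bound. That limits what absence from the list means, without undermining the promoters you take to qPCR.

So I'd change nothing about the reads, and run it as planned. Just glance at the post-duplicate totals MACS2 prints, to confirm that the libraries remain roughly balanced.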